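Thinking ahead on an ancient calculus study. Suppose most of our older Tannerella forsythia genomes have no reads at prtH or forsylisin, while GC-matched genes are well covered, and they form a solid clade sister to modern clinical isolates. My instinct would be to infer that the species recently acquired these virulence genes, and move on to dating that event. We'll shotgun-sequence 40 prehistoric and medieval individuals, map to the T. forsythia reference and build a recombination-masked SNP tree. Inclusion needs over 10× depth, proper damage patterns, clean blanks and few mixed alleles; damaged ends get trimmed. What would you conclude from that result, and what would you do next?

Missing reads at two loci, with GC-matched genes well covered at over 10×, would be hard to blame on sampling or base composition. Damage patterns and clean blanks argue against modern contamination, trimming limits false substitutions, and few mixed alleles make a blend of strains unlikely to have produced the clade. I would accept that the reference versions of these genes are absent.

But absent from what organism? Every genome is called T. forsythia because its reads map to that reference. A related, perhaps undescribed, Tannerella species could also map deeply across conserved genes, carry authentic damage and show few mixed alleles if it dominated the sample. It would form a solid clade sister to the modern isolates and might never have carried either gene. None of the inclusion criteria excludes this, and mapping would understate its distance by discarding the most divergent reads.

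Even within one species, would the tree show a gain? Sister lineages are not ancestor and descendant, however old the samples. Loss on the ancient branch explains the pattern as economically as gain on the modern one. The genes could have persisted for a long time in a lineage that later became common, and any older genomes that do carry them would already set a minimum age for their presence. Dating the split would date neither acquisition nor replacement.

I would therefore conclude only that these people carried a Tannerella lineage lacking recognisable copies, and postpone dating. First, assemble the best-covered samples de novo and compare them with modern T. forsythia and its relatives, using genome-wide nucleotide identity, aligned fraction and an outgroup-rooted tree annotated with both loci.

If identity falls clearly below roughly 95%, treat the ancient clade as a probable separate species and investigate turnover between taxa. If it lies comfortably within T. forsythia, use that tree and the flanking sequences to weigh gain against loss, attempting a date only if gain is favoured and there is temporal signal. If identity or direction remains ambiguous, report the difference in gene content without claiming acquisition.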